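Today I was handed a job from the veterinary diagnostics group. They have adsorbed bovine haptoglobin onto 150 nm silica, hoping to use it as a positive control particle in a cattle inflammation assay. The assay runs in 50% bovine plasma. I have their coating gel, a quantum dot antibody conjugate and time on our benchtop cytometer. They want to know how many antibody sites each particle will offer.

Ordinarily I would stain washed particles in buffer, but that could overstate the sites available in their assay ten- to twentyfold. In half-strength plasma I should expect 5–20% of the buffer fluorescence, even if I remove free haptoglobin and the coating stays put. Loosely associated proteins probably screen it. That explanation is inferred and the range comes from few targets, so I need both conditions measured on these particles.

First I will deplete the plasma and assay the leftover haptoglobin, because competition would look just like screening.

Can I even see the particles? Singly they will vanish into noise, so I will raise their concentration until side scatter clears the blank, deliberately putting many in each event. Medium with probe alone will set my thresholds. Since events are sums, concentration, flow and gains must then stay fixed. I also need a twentieth of the buffer signal to remain detectable.

Next come separate probe titrations in buffer and depleted plasma, shaken for an hour at 37 °C. I must read them unwashed, since washing removes the environment I care about. I will subtract background, fit the means to F = Fmax·cʰ/(Kʰ + cʰ), and compare plateaus. Here c is probe concentration, K gives half saturation and h is the Hill slope.

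For counts, I will measure washed, labelled particles by cytometry and fluorimetry against dots from the same batch. At roughly one antibody per dot, saturating dots per particle estimate sites.

The group will ask whether the coating came off. I will soak particles in plasma, wash, and stain in buffer, running a gel for exchanged or added protein if the signal fails to return. To test quenching, I will stain first, wash, and read in plasma. If both match buffer, plasma is obstructing binding.

My report will give approximate averages. Particle-to-particle uniformity would need a more sensitive instrument.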